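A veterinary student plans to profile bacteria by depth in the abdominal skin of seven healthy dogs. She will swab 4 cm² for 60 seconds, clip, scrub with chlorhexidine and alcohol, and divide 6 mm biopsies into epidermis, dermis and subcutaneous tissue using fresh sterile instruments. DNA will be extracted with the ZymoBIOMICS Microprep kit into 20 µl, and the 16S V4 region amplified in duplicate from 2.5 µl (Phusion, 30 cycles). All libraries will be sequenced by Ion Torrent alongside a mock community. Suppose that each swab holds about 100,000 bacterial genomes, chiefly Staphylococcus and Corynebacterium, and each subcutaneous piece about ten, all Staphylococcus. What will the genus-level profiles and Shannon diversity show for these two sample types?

The swabs will correctly show mainly Staphylococcus and Corynebacterium, with modest Shannon diversity. Subcutaneous libraries that yield reads will probably show a mixture of contaminant genera, with Staphylococcus a minor or missing component. Their Shannon diversity will exceed the true value of zero and may match or exceed that of the swabs.

The reason is how little template reaches the PCR. Even with perfect extraction, 2.5 µl of a 20 µl eluate contains about 12,500 genomes from a swab but only about one from a subcutaneous piece. That is roughly five or six 16S copies, and some reactions will receive none. Extraction and PCR reagents commonly contribute roughly tens to hundreds of copies per reaction, even in low-bioburden kits once handling is included. This is negligible beside the swab DNA but enough to swamp the subcutaneous signal.

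Thirty cycles will give little product from these samples, but sequencing every library will still return reads, often from genera such as Ralstonia, Pseudomonas, Sphingomonas and Cutibacterium. Duplicates may disagree considerably. Scrubbing and sterile instruments do not remove reagent DNA, and a DNA-rich mock community will look fine despite it.

She should carry extraction blanks, no-template controls and operating-room blanks through sequencing, and measure bacterial load by 16S qPCR. Subcutaneous samples resembling the blanks should be reported as below the detection limit, since their apparent diversity would be no evidence of a deep skin community.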